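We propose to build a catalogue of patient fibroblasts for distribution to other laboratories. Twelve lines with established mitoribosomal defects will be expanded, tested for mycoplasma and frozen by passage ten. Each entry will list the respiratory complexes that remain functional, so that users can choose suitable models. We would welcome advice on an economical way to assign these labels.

Review: The label promises function, whereas cheap surveys usually record that one piece is in place. Failures elsewhere then pass unnoticed, as when correctly positioned nuclei in a worm's gut disguise cells that never rotated. The usual antibody cocktail relies on MT-CO2 for complex IV, so you could ship a line with combined deficiency as a pure complex I model.

Limited evidence shows that MT-CO2, though mtDNA-encoded, can be preserved in such lines while complex IV is deficient. Please budget for enzyme activities on all twelve, and supplement the cocktail with a separate blot for nuclear-encoded COX4. List complex IV as functional only where activity and several subunits are normal, and mark entries supported by MT-CO2 alone as undetermined.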